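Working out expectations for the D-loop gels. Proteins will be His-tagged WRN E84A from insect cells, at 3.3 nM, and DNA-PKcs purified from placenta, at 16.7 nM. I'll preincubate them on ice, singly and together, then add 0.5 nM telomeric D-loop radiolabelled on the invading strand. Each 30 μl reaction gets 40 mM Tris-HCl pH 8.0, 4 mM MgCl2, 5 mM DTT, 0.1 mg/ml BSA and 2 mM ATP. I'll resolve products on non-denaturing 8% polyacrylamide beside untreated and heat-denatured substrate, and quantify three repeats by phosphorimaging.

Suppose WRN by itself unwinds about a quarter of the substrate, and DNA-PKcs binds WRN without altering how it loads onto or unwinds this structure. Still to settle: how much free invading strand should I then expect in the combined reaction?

Your WRN-only and combined reactions contain the same amounts of helicase and substrate. If binding changes neither loading nor unwinding, any difference would have to come from something else that accompanies the DNA-PKcs.

One candidate is Ku70/80, which can copurify from placenta and binds both WRN and DNA ends. Contamination at 1% on a molar basis would give about 0.17 nM, which is appreciable beside 0.5 nM substrate. However, Ku's well-established effect is to stimulate the WRN exonuclease, which E84A disables. There is little reason to expect a trace of it to change strand displacement much, and your DNA-PKcs-only lane will reveal any independent helicase or nuclease activity.

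The extra protein might also protect dilute WRN from adsorption or inactivation, raising its apparent activity. But 16.7 nM DNA-PKcs is only about 8 μg/ml, against 100 μg/ml BSA, so it should add little protection when the preincubation is in reaction buffer. Give the WRN-only tube the same volume of DNA-PKcs storage buffer so that salt and glycerol match too.

Finally, DNA-PKcs is in large excess over DNA and could retain labelled material in shifted bands, an error that would not cancel against WRN alone. This binding is noncovalent, so a normal SDS-containing stop, with proteinase K if needed, should remove it.

You should therefore expect about 25% free invading strand in the combined reaction, the same as with WRN alone within experimental scatter. That is roughly 0.125 nM, or 3.75 fmol of the 15 fmol in each tube, after correcting for free strand in the untreated substrate. DNA-PKcs alone should resemble the untreated lane, and heat denaturation should release essentially all of the label.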